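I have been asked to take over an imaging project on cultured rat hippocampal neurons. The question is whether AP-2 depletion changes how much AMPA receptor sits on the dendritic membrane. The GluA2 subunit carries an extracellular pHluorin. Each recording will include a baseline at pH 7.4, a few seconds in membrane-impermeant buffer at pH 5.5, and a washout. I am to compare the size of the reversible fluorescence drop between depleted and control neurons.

My first question is whether receptor inside the cell could contribute to my number. I would worry about that with a continuously secreted nanobody, which can stay attached after uptake. The worm PVD reporter for DMA-1 works that way and loses brightness when AP-2 is missing. That is probably a loss of internalized label, though poorer expression, delivery or nanobody supply hasn't been excluded.

Here, my number is the fluorescence removed by a short pulse of impermeant acid. The acid reaches pHluorin facing the bath, while any internal fluorescence stays in both images and cancels on subtraction. The drop therefore reports receptor on the surface at the time of recording, which is just what I was asked for.

I will draw dendritic regions blind to treatment, subtract the acid value from the baseline, and divide by region area. I will keep illumination and perfusion constant, confirm recovery on washout, and verify the knockdown. Then I will compare the drops across independent cultures and report them as relative surface levels of tagged GluA2, as planned.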